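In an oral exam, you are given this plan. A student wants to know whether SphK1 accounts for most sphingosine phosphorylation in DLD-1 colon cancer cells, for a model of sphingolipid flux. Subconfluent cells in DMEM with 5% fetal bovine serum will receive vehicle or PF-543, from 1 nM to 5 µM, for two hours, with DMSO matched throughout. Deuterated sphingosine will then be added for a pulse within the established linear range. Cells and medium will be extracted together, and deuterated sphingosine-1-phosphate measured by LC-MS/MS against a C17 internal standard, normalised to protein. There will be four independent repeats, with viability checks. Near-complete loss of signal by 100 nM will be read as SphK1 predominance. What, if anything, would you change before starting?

The measurement is the amount of labelled sphingosine-1-phosphate present after a short pulse. That depends on tracer entry, phosphorylation by either kinase, and removal of the product, so I would ask whether anything besides SphK1 inhibition could make it vanish by 100 nM.

Export could empty the cells of product, but the student extracts cells and medium together. Lyase and phosphatases remove it, but working within the linear range limits that concern, and there is little reason to expect the drug to accelerate them sharply. Serum supplies unlabelled sphingosine-1-phosphate, which the mass spectrometer distinguishes from the tracer. The C17 standard should account for most recovery and ionisation differences, while viability checks and protein normalisation cover cell loss.

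Inhibition might raise endogenous sphingosine and dilute the label. That could exaggerate a decline, but it would take a very large expansion of the pool to mimic near-complete loss, and it would itself suggest that SphK1 handles substantial flux.

Then there is selectivity. PF-543 inhibits SphK1 at low nanomolar concentrations and needs considerably more to affect SphK2. Loss at 5 µM alone would be ambiguous, but the criterion is set at 100 nM, with a full curve beneath it. Serum binding and competition from added sphingosine would tend to weaken inhibition, so they are more likely to obscure SphK1 predominance than to create it. The higher doses will help show such a shift. A knockout would add independent evidence, but also time for compensation, and I do not think it is needed first.

Finally, sphingosine supplied from outside may reach the two kinases differently from sphingosine generated within the cell. That limits how literally the fraction transfers to the flux model, but it does not undermine the comparison being made.

I would start the experiment as planned, and describe the result as the SphK1 share of phosphorylation of supplied sphingosine under these conditions. Matched DMSO and four independent repeats are adequate for the large effect being sought. I am fairly confident that near-complete loss by 100 nM would justify the student's reading, although I cannot say beforehand that it will occur.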